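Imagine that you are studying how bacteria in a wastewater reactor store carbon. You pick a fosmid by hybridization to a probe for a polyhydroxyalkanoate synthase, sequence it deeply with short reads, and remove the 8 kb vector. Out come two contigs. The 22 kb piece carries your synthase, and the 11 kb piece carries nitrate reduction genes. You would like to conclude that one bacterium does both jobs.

Read the whole circle before drawing that conclusion. Restreak the clone, sequence it with long reads, and keep the vector in your assembly. You want individual reads that start in unique DNA, traverse a complete backbone, and emerge in unique DNA again, for every backbone present.

Why go to this trouble over an apparent gap? Because ligase may have strung together vector, one bacterium's DNA, another vector, and another bacterium's DNA. To short reads, those vectors look like a single sequence. Then you delete it, and your clue disappears.

Some of you will object that 33 kb is a perfectly respectable insert. Add one backbone and you have 41 kb. Add another and you have 49. The phage head, which accepts about 38 to 52, takes both.

So confirm your map with an enzyme that cuts each backbone once and nothing else. Two backbones give two fragments. Only when sequence joins your contigs with no vector between them should you read them as one insert. Otherwise, this clone cannot put both functions in one cell.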